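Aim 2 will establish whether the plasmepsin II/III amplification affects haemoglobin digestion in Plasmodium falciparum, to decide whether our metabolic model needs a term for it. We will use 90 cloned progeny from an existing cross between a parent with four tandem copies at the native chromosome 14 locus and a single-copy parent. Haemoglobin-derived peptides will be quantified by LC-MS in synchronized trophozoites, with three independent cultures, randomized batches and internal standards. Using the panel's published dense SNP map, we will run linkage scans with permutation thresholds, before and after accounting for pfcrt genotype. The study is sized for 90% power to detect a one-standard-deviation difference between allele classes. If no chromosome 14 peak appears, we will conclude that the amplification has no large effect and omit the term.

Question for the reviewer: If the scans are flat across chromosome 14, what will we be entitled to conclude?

The scan tests which parent supplied each stretch of chromosome 14, whereas the conclusion concerns how many plasmepsin copies the parasites carry. The inference holds only if the first reliably predicts the second.

Several ordinary explanations for a false negative are well covered. Synchronization, replicate cultures, randomized batches and internal standards limit measurement noise. Accounting for pfcrt reduces the chance that its effect on peptides hides another. The amplification lies at its native locus and the map is dense, so recombination between it and the nearest markers should be rare.

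Tandem arrays, however, can change size without any change in the flanking SNPs. Copies can be lost by unequal recombination during meiosis or subsequent culture, and any fitness cost would favour contracted arrays in the absence of piperaquine. Progeny with the amplified parent's haplotype may therefore carry four, three, two or just one copy. The published map would label them identically, and it cannot describe changes that occurred after the clones were genotyped.

The power calculation does not cover this, because it concerns the difference between marker classes. If a third of the nominally amplified clones had reverted to one copy, a true effect of one standard deviation would appear as about two thirds of that. At a genome-wide threshold, this could reduce power from 90% to below half. I cannot tell how much contraction has occurred in this panel, but I am confident that it cannot be assumed absent.

As proposed, a flat scan would entitle the applicants to conclude only that inheriting this parental region probably has no large average effect on the measured peptides under these culture conditions. It would not yet justify omitting the term. I recommend measuring plasmepsin II/III copy number by quantitative or digital PCR in the same cultures harvested for LC-MS, then testing peptide levels directly against copy number with pfcrt in the model. If the confidence interval for four copies versus one excludes an effect large enough to matter to the metabolic model, the term can reasonably be dropped.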